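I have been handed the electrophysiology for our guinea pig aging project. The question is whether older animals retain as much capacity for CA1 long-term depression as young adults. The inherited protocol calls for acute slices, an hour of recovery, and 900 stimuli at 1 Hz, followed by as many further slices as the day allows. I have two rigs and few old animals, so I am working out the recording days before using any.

My main decision is when each train starts. Rat slices may show almost no LTD for the first three hours, and old ones approach their full response later than young ones. If guinea pigs behave similarly, averaging a whole day would mix capacity with readiness. Even matching the ages minute for minute could leave a temporary gap.

I will count from dissection, hold slices at 28–30°C with a calcium/magnesium ratio above 1.5, and provisionally induce between hours five and seven. That gives me about four slices a day across both rigs, with start times balanced by age.

I cannot assume this rat schedule transfers, so my first animals will supply a time course running beyond seven hours. I will score each slice as 100 × (1 − slope 30–40 minutes post-train / baseline slope) and graph each age separately. If either curve is still climbing, my window moves later. My statistics will nest slices within animals.

I will also keep hours three to five as a separate result, since late recordings could hide a real impairment.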